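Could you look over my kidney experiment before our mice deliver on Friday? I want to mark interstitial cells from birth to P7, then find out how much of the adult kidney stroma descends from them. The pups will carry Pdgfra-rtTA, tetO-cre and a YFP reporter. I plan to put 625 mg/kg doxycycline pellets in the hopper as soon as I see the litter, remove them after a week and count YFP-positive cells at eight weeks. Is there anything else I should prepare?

Yes, prepare sterile doxycycline at 10 mg/mL in saline. On the day of delivery, weigh the pups and inject 10 µL per gram (100 mg/kg) intraperitoneally through a 30-gauge needle. Then feed the pellets as planned. Only the mother will eat them, and her milk is probably too weak a source, so you could mistake missed cells for stroma of another origin. Support for this is informal and comes from lung. Try both regimens first, and check what proportion of PDGFRα-positive kidney cells express YFP at P7.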